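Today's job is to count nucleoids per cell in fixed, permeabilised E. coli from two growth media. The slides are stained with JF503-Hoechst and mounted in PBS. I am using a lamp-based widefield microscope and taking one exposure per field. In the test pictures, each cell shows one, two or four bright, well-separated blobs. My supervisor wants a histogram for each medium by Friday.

Mounting in PBS is the usual approach, and its flaw appears in single-molecule PAINT, where photons limit localisation precision. There I would use 100 mM Tris, 100 mM cysteamine and 10 mM NaCl at pH 8.0, which brightens this probe while leaving binding times similar.

But I am taking ordinary widefield pictures of whole nucleoids that are already bright and distinct. No molecules are being localised, and extra photons would not change my counts. I will keep PBS, image both sets at identical settings, count the blobs and plot the histograms.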